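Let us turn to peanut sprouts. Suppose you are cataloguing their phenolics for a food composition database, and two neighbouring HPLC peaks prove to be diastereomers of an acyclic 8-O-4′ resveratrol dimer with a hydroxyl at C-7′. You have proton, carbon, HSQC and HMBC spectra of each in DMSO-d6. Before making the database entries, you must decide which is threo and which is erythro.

You may reach for the H-7′/H-8′ coupling, but in DMSO-d6 both isomers give a little over 6 Hz, probably because bond rotation averages it. ROE cannot separate them either. Go to the carbons. Locate C-7′ and C-8′ by HSQC and HMBC, and compare spectra recorded under identical conditions. The isomer with both carbons about 0.5–1 ppm further downfield is provisionally threo. Then rerun both in acetone-d6, where threo should give about 7 Hz and erythro just under 6. The supporting evidence is limited, so stay tentative if the two criteria disagree.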